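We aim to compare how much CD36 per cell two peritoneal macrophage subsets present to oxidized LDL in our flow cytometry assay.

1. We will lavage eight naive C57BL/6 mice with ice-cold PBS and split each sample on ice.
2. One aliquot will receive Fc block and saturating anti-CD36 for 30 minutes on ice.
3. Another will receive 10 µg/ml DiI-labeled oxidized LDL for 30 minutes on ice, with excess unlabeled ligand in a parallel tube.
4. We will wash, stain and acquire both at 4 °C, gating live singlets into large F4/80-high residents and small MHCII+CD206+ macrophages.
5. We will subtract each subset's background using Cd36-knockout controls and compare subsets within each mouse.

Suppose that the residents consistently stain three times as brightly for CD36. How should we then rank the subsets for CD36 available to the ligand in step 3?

The antibody and the oxidized LDL both meet intact, cold cells from the same lavage, so I expect them to encounter the same surface pool of CD36. Endocytosis and recycling nearly stop on ice. An internal store in either subset would therefore be hidden from both probes, and faster uptake by one subset should not inflate its DiI signal.

The residents are larger, which makes me wonder about the threefold difference. A cell with 1.7 times the diameter has about three times the area, so they could have the same receptor density as the small macrophages. But the aim is CD36 per cell, and receptors on extra membrane still count. Their greater autofluorescence is removed by the knockout subtraction for each subset, while Fc block and saturating antibody deal with the other obvious staining biases.

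Next I consider whether the residents could use up the ligand. At 10 µg/ml of protein, there are about ten trillion particles per millilitre. Even a million cells binding a hundred thousand each would take around 1% of that. Both subsets also share a tube, so they see the same free concentration whether or not binding reaches saturation.

Crowding seems a more reasonable worry, because an LDL particle is about 25 nanometres wide. Yet a smooth cell 12 micrometres across has room for several hundred thousand, and a ruffled macrophage has more. Clustered receptors could share a particle and shift the binding ratio, but to erase the lead, the residents' receptors would need to be only a third as accessible. Nothing here suggests that, and naive mice give me little reason to expect heavy occupation by endogenous oxidized lipid.

Other scavenger receptors can bind oxidized LDL, so total DiI brightness need not follow CD36. Unlabeled competitor alone would not separate those receptors, but the knockout subtraction should largely do so, and that control is already in the outline.

I would rank the residents above the small macrophages, with roughly three times as much surface CD36 per cell available in step 3. I am confident of the order, though less sure that bound particles will show exactly the same ratio. I would go ahead as written.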